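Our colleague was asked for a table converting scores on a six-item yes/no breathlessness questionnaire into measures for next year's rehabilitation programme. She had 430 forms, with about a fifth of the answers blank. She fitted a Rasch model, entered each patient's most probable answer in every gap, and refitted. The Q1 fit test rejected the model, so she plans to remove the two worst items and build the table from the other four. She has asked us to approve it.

Restore the blanks and fit all six items by marginal maximum likelihood, using only observed answers, before removing anything. Her entries are fixed functions of the other answers, and refitting does not absorb that rigidity. With this many gaps, Q1 can reject a correct model much or most of the time, even when answers are missing purely by chance. Testing observed answers keeps false rejections much nearer 5%, though somewhat above it. Build the table from that fit, and drop items only after checking complete cases and running the whole analysis on simulated data with similar gaps.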